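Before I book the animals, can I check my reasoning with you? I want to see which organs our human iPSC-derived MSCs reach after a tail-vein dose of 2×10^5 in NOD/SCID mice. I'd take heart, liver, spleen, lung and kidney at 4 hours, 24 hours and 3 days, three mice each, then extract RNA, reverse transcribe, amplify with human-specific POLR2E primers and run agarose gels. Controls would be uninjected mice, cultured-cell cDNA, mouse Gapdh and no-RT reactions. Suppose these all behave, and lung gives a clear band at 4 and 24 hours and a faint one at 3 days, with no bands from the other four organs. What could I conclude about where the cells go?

The blank organs depend on the marker, so could the cells be there but expressing too little POLR2E to see? It encodes an essential RNA polymerase subunit, which living cells express fairly steadily wherever they lodge. Your cultured cells and lung samples would show that it is detectable, including after injection. To hide a large population, the kidney would have to switch off a housekeeping gene within four hours, which is implausible. A few scattered cells could fall below the detection limit, but that wouldn't alter the overall pattern.

That pattern also makes physical sense. Tail-vein blood meets the lung capillaries first, and MSCs, at roughly 15 to 25 µm across, are large enough to lodge there. RNA degrades quickly after cell death, so the bands mostly reflect living cells.

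You could conclude that, among the five organs, the cells go predominantly to the lung, persist for at least 24 hours and appear much reduced by day 3, with no detectable redistribution to heart, liver, spleen or kidney.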